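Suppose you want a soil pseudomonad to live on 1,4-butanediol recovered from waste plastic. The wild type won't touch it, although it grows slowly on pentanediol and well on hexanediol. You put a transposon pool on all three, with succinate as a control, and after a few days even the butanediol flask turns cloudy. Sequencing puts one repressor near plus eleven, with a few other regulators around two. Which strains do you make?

Most of you want to delete the eleven. But eleven compared with what? Fitness is about log2 of final over initial abundance, with the typical gene set to zero, and your typical mutant just sat there. A cell that barely crawls wins that race. It may have switched on the first oxidation while another repressor still holds down everything afterward. With one insertion per cell, nobody in the flask had both brakes released.

So collect every regulator above one, with a t-score above four. Does any jump on pentanediol while staying flat on succinate? Does it sit beside catabolic genes that score negatively in the same flask? Could those genes finish what the winner's targets begin? That's your candidate partner.

Now make three in-frame deletion strains at once: winner, partner and double. Don't wait for the singles, because a necessary partner can do nothing alone.

Run replicated curves against wild type on all three diols, and keep a single if it does equally well. This idea rests on little evidence, and it only works if the enzymes are already encoded.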